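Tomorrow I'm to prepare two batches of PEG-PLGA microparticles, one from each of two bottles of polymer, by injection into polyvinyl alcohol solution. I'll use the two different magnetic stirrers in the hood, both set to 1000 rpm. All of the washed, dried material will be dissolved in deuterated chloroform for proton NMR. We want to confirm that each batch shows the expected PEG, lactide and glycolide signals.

Does it matter that I'm using two stirrers? It would if I were comparing the bottles by particle size. For at least one pair of models, the same rpm setting can give mean diameters that differ by about a third, and I could wrongly blame that on the polymer. For such a job I'd stay on one unit, or compare replicate reference batches on both first.

These particles, however, are all going into solution. Once they dissolve they have no diameter, and the signals I'm looking for come from the polymer chains, whatever size of particle they were in. A batch that came out a third larger would give the same answer about identity. Reference batches and particle counts would use up time and polymer without affecting the conclusion.

What deserves my attention is ordinary sample preparation. I need to label the batches, wash them well and dry them thoroughly so that water and leftover solvent don't clutter the spectra. I'll run both stirrers at once, as planned.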